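Spinning gently permeabilized cells is supposed to separate proteins that have reached the cytosol from those still in the endoplasmic reticulum. Yet small transport vesicles stay in the supernatant, and their enclosed cargo passes for free protein.

Microscopists meet a similar difficulty with membrane pits called caveolae. These often border clathrin-coated pits, whose proteins can appear caveolar even at super-resolution. In each case, an unresolved neighbour adds its contents to the target's.

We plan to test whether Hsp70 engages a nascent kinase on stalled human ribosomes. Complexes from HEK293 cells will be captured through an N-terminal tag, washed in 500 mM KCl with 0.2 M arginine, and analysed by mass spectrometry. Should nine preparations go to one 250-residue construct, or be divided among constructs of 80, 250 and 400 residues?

Co-purification cannot resolve the chain from its ribosome, which can contribute signal as the vesicles and clathrin pits do. One construct could thus give a precise overestimate of chain binding.

The wash itself probably supplies the extra sites. It can remove the 40S subunit, leaving about 0.2 Hsp70 per ribosome, apparently on the exposed bridge protein eL24. Whether this holds for the kinase needs testing.

Choose the three lengths, because real engagement should generally change as sites emerge and fold away. Check each preparation for 40S depletion, and map contacts with 1 mM DSBU after removing arginine. If the chain yields crosslinks, but Hsp70 stays constant and links only to the ribosome, report probable background.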